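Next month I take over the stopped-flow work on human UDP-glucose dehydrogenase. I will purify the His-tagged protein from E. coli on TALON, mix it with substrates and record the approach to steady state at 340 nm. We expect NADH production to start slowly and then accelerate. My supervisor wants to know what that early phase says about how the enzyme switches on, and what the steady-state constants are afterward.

Accelerating traces arise because this enzyme leaves E. coli with UDP-4-keto-xylose on some three quarters of its subunits. The inhibitor holds it in an inactive hexamer, so the reaction takes time to gather speed. Since it stays bound through high salt, dialysis and gel filtration, and escapes notice on gels and in specific activity, the delay looks intrinsic. Even my later slopes would mislead me, with apparent Km values about doubled for UDP-glucose and very roughly ten to twenty times higher for NAD+.

I need to strip it while it is on the resin. Using 50 mM Na/K phosphate, pH 7.8, I will wash to baseline three times: first with 300 mM NaCl and 5 mM imidazole added, next with 1 M NaCl, and then with 10% glycerol.

The decisive fourth wash is **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. It removes the inhibitor and the lag without costing activity. I will leave glycerol out, as it would complex the borate and pull the pH down. I can guess at 20 column volumes, but I will stop only when the 260 nm peak has returned to baseline. Elution in the phosphate buffer with 300 mM imidazole and dialysis complete the preparation.

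For the stopped flow, I will use 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. A separate aliquot, given five minutes in 1 µM UDP-xylose, will show that I can detect a lag.

If the stripped sample still lags, I will scan it, free of imidazole and near 7 mg/mL, in a short-path cuvette, then boil for one minute, cool, centrifuge and scan the supernatant. With equal paths, nucleotide per subunit is (supernatant A262 / 9,820) divided by ((original A280 − supernatant A280) / 50,600). Leftover nucleotide means trying a longer wash, while none points to another cause.

I will fit no activation mechanism to traces from unstripped protein.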